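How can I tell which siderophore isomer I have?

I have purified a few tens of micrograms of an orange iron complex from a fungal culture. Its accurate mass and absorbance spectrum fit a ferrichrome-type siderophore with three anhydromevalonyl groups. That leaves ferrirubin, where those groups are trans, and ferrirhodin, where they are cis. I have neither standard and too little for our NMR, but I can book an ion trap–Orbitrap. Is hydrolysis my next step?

Best answer: Before degrading anything, take out the iron and run MS/MS on the free ligand. The two iron complexes give similar fragment spectra, whereas their ligands break by different routes.

1. Heat the aqueous complex with excess 8-hydroxyquinoline at 60 °C for 30 minutes. Extract five times with chloroform, keep the aqueous phase, and desalt on C18. These are milligram-scale conditions, so try a portion first.

2. Infuse in positive electrospray mode. The mass should have dropped by 52.91 Da. Isolate [M+H]⁺ at m/z 958.47, avoiding metal adducts.

3. Fragment in the trap at about 35% normalized collision energy, then check that the pattern holds at higher and lower settings.

4. Assign trans if you see a strong ion at 828.399 in a rich spectrum. The ligand has expelled an internal hydroxyornithine residue (130.074 Da) while keeping all three acyl groups. Look also for loss of acylhydroxyornithine (716.35), and weaker losses of serine with an acyl group (759.39) or with acylhydroxyornithine (629.31).

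5. Assign cis if the spectrum is sparse and dominated by successive acyl losses of 112.052 Da, at 846.42, 734.37 and 622.32.

6. Check any peak at 828. The cis ligand weakly loses an acyl group plus water (130.063 Da), giving 828.410. Use a resolving power near 100,000 and measure differences from the precursor, which tolerate calibration error better. At unit resolution, judge by the peak's strength and its companions.

The hydroxyornithine loss may make the compound look ester-linked, but survival for an hour at pH 12 argues against that.

The rule rests on very few compounds, its mechanism is unknown, and it seems to need the N-hydroxyl groups. It is untested for mixed cis/trans molecules and other families. Report the geometry as assigned by MS/MS, and get standards if your pattern is intermediate.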